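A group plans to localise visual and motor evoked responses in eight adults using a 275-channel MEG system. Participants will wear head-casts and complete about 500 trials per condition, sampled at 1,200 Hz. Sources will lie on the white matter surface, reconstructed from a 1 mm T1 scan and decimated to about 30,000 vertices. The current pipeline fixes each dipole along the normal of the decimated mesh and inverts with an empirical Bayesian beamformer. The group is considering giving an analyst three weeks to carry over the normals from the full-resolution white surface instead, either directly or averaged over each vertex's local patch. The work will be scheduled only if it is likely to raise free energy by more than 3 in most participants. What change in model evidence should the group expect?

Why might I expect a gain? Decimation distorts geometry, so the original normals sound more accurate. That argument is strongest for coarse meshes of a few thousand vertices, whose triangles cut across folds. It also assumes that finer surface detail better represents the direction of current flow.

Is this mesh coarse? Taking roughly 180,000 mm² of cortex, I get 180,000 / 30,000 = 6 mm² per vertex, and a spacing near √6 ≈ 2.4 mm. That follows most folds and is smaller than the patch likely to generate an evoked field.

What would the direct normals add? They would recover some real curvature at tight bends. But triangles about a voxel wide also carry segmentation noise, and one such normal would stand for a whole patch. Because MEG sees summed current, the decimated normal's implicit averaging may be an advantage.

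Would patch averaging do better? It should suppress that noise, but the area-weighted sum of normals over a patch depends only on its boundary. If the decimated triangles span nearly the same boundary, they already give nearly the same direction. Badly shaped triangles would weaken this argument, though nothing stated suggests them.

Could the excellent data rescue the idea? Head-casts and 500 trials make small lead-field changes detectable, so individual free energies could easily move by more than 3. That sensitivity does not make the change favourable. Nor does either option add independent information about the direction of cortical columns, as vectors linking corresponding white and pial vertices would.

What should the group expect, then? I expect no consistent improvement, with changes of mixed sign for patch averages and, if anything, lower evidence for direct normals. I would put the chance of gaining more than 3 in at least five of the eight participants at about one in three, as a judgement from the geometry. That falls short of their criterion, so I would not schedule the three weeks.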